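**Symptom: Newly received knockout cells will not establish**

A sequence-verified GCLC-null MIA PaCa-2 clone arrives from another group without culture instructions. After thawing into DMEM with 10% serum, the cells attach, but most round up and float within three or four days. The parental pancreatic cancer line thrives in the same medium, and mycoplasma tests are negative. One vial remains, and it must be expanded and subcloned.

**Likely cause:** Without thiol support, cells lacking GCLC die predominantly by apoptosis. Ferroptosis protection is therefore a poor fix, despite the link between glutathione and GPX4.

**Remedy:** Before thawing the last vial, supplement the medium with plain reduced glutathione at 3 mM (0.92 mg per mL, freshly dissolved in water) and β-mercaptoethanol at 100 µM (55 mM stock diluted 1:550). Retain both permanently. Expect slower growth than in the parental line, and save small subclones that appear late.

**Shortcuts to avoid:** Omitting β-mercaptoethanol can seem harmless over four days, yet almost no colonies will follow. Do not count on glutathione ethyl ester to rebuild cellular stores, or on N-acetylcysteine to rescue the culture. Low intracellular glutathione is expected even in the working medium.

**Verification:** These doses are not established optima, and experience elsewhere is inconsistent. Once stocks are frozen, plate 1,000–3,000 cells per 60 mm dish with and without the supplements, and score colonies after 10 and 17 days. Add ferroptosis protection if withdrawal increases BODIPY C11 oxidation and 10 µM vitamin E prevents the death.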